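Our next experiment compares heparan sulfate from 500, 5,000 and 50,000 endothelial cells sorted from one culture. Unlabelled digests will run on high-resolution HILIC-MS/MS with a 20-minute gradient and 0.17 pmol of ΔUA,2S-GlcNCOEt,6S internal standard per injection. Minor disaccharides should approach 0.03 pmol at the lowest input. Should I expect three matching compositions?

You are shrinking the sample while holding steady an additive that resembles part of it. Any background from the additive then takes a growing share of the total.

Here that would be credited to ΔUA,2S-GlcNAc,6S, which is your standard less one CH₂. Its percentage may climb as cell number falls, making the other disaccharides seem selectively lost.

The standard can determine how little of this analyte you can measure. Budget for about 0.25 pmol, ten times what even the trisulfated species requires. The cause is probably an impurity identical to the analyte, which high resolution could not remove.

Before sorting, inject solvent and replicate standard-only blanks, and see whether the signal scales with the spike. If so, reduce the spike as far as precision allows, or try another lot. Keep its concentration equal everywhere, and treat blank-level signals as not detected.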